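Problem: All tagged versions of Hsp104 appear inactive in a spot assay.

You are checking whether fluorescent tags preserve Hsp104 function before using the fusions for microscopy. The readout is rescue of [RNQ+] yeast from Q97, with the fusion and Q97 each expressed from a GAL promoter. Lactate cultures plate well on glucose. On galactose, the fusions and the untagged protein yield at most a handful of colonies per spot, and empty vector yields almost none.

Likely cause: The assay may be giving Hsp104 too little time. Q97 aggregates within hours of induction, so even a functional suppressor can rescue poorly when both start together. The few colonies may descend from cells that gradually lost their Rnq1 seeds.

Remedy: Before recloning, repeat the test with an overnight galactose preculture. Grow fresh transformants from one stock in selective lactate at 30°C, and move a portion into selective 2% galactose for the night. Match densities and spot tenfold dilutions from both media on selective galactose and glucose. Adjust the induction time until untagged Hsp104 grows evenly and empty vector stays inhibited, then judge the fusions under those conditions. Unequal glucose spots can reflect killing during preculture.

Also count the colonies from direct spotting. Those that recur with a fusion but not with empty vector are evidence of activity and should not be written off as escapers.

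Limits: This remedy has narrow, qualitative support, so rely on your side-by-side controls. Confirm each passing fusion by retransformation and check that Q97 is still made.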